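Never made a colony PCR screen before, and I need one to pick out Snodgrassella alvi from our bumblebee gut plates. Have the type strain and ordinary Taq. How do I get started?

I'd use a Snodgrassella-specific 16S PCR on boiled colonies, then confirm the keepers by sequencing. Take primers from a published bee gut study and check them in Primer-BLAST against bumblebee Snodgrassella, since the type strain comes from a honeybee. Check that they miss Gilliamella, and order universal 27F and 1492R too.

Grow the type strain alongside your plates for comparison, on blood agar at 35 degrees in 5% CO2 for two to three days. Patch each candidate onto a numbered plate, then suspend a barely visible speck in 50 µl of water. Heat at 95 degrees for ten minutes and spin briefly.

Use 1 µl of supernatant in a 25 µl reaction with 1x buffer, 1.5 mM magnesium chloride, 200 µM of each dNTP, 0.4 µM of each primer and 0.6 units of Taq. Start with three minutes at 95 degrees, then run 30 cycles of 95 for 30 seconds, annealing for 30 seconds and 72 for a minute per kilobase. Finish with five minutes at 72 and check on a 1.5 to 2% gel.

Before screening, try an annealing gradient from 52 to 64 degrees with the type strain and a couple of other gut species. Choose the highest temperature giving a strong band from the type strain alone. Include that positive, a non-target and a water blank in every run.

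On your first batch, also run the universal primers, annealing at 55 degrees, to show that negatives contain amplifiable DNA. If both reactions fail, dilute the lysate tenfold, because too many cells is the usual mistake.

Restreak positives twice, as Gilliamella often comes along, then sequence the universal product and freeze stocks in 20% glycerol. Bumblebees carry other Snodgrassella species, so a firm species name may need a genome. If you only have a few dozen colonies, skip the specific screen and sequence them all.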